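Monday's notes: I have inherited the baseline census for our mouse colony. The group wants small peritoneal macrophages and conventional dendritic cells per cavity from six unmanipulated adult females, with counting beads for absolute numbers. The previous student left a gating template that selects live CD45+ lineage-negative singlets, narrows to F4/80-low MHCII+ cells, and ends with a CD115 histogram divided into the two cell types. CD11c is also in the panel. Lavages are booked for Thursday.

I need to replace that final histogram with a CD115 versus CD11c plot. The single positives are straightforward: CD115 alone means macrophage, and CD11c alone means dendritic cell, even without CD11b. My difficulty is the corner with both. It holds CCR2-dependent macrophages together with cells that appear to be Flt3L-dependent dendritic cells, and the template calls them all macrophages.

Could another surface stain help? CD64 fails here and CD206 only gets partway, so I need intracellular RELMα. That means cold surface staining, fixation and permeabilization, and a fluorescence-minus-one tube taken through the same steps. Losing viability is acceptable for a census.

I will give the RELMα+ double positives to the macrophages and the negatives to the dendritic cells. If a cavity held 8,000 double positives and three quarters stained, I would add 6,000 and 2,000 respectively. Each mouse needs its own fraction.

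I must also check the negatives for Ly6C, since young monocyte-derived cells may lack RELMα. Their dendritic identity is an inference from limited evidence, so I will call it provisional unless we test Flt3L dependence.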